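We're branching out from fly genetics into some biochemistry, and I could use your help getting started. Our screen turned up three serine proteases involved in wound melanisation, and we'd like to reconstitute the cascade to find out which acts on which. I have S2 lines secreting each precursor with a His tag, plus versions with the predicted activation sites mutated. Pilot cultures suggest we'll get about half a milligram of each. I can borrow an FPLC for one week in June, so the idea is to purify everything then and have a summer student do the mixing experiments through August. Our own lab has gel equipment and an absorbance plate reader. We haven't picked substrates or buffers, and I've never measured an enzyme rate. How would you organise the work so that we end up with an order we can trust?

I'd establish the order by following cleavage on gels, which needs no rate measurements. The main risk is precursors degrading or self-activating before August.

- Before June, pilot nickel purification (dialyse the medium first) and test freezing and thawing. Try 20 mM HEPES, 150 mM NaCl, pH 7.5.
- In June, purify all six by nickel and size exclusion, then snap-freeze single-use aliquots for storage at −80 °C. If any self-activates, try storing it with 10 mM benzamidine, a reversible inhibitor, and spin-desalting just before use.
- Arrange an activation method now, because mixed precursors may do nothing. An engineered factor Xa site often works.
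- Mix each activated protease 1:10 with each precursor, sampling over an hour for reducing gels. Include precursor-only and activator-only controls. Check time-zero samples for cleavage during storage, even the site mutants, which may not be fully resistant.

Trust a link when cleavage is fast, disappears with the site mutant and agrees with fly epistasis. If nothing cuts, try adding calcium, then haemolymph to supply missing partners.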